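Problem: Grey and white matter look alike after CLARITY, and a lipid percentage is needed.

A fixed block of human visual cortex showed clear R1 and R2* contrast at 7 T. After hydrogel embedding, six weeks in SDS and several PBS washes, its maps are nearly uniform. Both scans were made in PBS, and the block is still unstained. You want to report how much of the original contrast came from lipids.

Cleared tissue swells up to about threefold in volume and stays enlarged in PBS, so dilution probably exaggerates the apparent lipid share. Before staining, equilibrate the block in 47.5% 2,2′-thiodiethanol (TDE) until size and rates settle. Confirm near-baseline grey and white matter volumes, then rescan alongside a vial of medium. For each rate, take C = R(white) − R(grey) and report 1 − C(after)/C(baseline) for both media. Contrast may partly return, but evidence is limited, so measure it yourself. Neither figure isolates lipid, because TDE alters relaxation and clearing can remove iron.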